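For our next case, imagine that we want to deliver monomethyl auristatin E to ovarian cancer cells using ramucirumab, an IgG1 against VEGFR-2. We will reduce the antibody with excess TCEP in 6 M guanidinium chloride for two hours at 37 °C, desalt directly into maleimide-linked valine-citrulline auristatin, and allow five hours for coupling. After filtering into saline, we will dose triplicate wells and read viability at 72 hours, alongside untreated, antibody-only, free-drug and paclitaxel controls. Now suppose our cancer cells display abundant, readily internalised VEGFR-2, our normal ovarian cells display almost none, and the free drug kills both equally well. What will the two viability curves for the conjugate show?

Let's follow the antibody through the preparation before we draw anything. Standard cysteine conjugation was developed on folded IgG in mild buffer. It relies on the four interchain disulfides being exposed while the twelve intrachain disulfides stay buried, and on noncovalent contacts holding the chains together after reduction.

Does our material have those properties? In 6 M guanidinium chloride with excess TCEP at 37 °C, the domains unfold, the chains separate and the buried disulfides are reduced too. We expose up to about 32 cysteines instead of eight. We then desalt straight into maleimide, which caps thiols within minutes, much faster than the chains could reassemble and reoxidise. Cysteines that belong in the cores of the variable domains now carry bulky, hydrophobic drug linkers. We should expect mostly misfolded, aggregated chains, with much of the material potentially lost on filtration.

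We might also worry about the drug simply covering the binding sites. On a folded IgG1 that is a small risk, because the interchain cysteines lie well away from the antigen-binding loops. Here the damage is more fundamental, since those sites will mostly never re-form. Abundant, readily internalised VEGFR-2 cannot help if nothing binds it.

So we should draw two roughly overlapping curves, with little or no selectivity for the cancer cells. Both will probably stay near untreated viability at doses where a working conjugate would kill. They may fall together at higher doses through nonspecific uptake or residual drug species, while free MMAE kills both potently. To get the cancer curve to shift left, we should omit the guanidinium, reduce the native antibody with roughly two to three equivalents of TCEP, couple, quench and remove free drug linker. We would then confirm monomer content, a loading near four and VEGFR-2 binding before dosing.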